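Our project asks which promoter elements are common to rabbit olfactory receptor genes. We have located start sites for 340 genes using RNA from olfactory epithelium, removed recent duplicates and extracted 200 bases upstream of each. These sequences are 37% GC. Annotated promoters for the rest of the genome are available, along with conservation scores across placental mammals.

Above all, we will run MEME with a background from all rabbit promoters as well as one from the receptor loci, keeping candidates from either. The local model alone could conceal homeodomain sites, which look unremarkable amid so much A and T. Composition will be dealt with after discovery. Each motif will be tested for enrichment against dinucleotide-preserving shuffles, for more sites than in the preceding 200 bases, and for greater conservation than the remaining promoter sequence. We will correct for motif number and prioritize those meeting all three criteria.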